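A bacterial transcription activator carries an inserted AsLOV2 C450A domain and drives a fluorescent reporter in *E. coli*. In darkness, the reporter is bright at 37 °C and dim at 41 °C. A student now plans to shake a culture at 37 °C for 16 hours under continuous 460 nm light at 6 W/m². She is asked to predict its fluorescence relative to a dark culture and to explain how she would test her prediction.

**1. What is the usual prediction, and why does it fail?**

Most people predict equal fluorescence, because C450A removes the cysteine that forms the flavin photoadduct. However, hours of blue light can switch the domain without that adduct. Flavin photoreduction is the likely route, although it is unconfirmed in these hybrids. Count on the mutation only for brief handling light.

**2. What should she predict?**

She should predict the off state. Dose is irradiance multiplied by time, so 6 W/m² × 57,600 s gives about 350 kJ/m², which is enough even with shaking. Since heat and light both inactivate such hybrids, the thermal response suggests a first estimate of tenfold repression or more. The minimum dose is unknown.

**3. How should she test it?**

She should grow the hybrid, an insert-free control and an activator-free strain at 37 °C dark, 37 °C lit and 41 °C dark, measuring culture temperature to exclude lamp heating. After dividing fluorescence by density, she divides the 37 °C dark value by each treated value. The hybrid should approach the activator-free background while the insert-free control stays bright.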